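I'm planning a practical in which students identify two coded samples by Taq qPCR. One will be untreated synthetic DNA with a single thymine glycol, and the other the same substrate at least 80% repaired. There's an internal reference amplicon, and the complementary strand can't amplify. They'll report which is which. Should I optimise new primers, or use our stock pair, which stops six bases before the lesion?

Your stock pair depends on damage halting the polymerase, and any copying that slips through looks like repair. Thymine glycol does let some through, so the untreated sample will appear around 6% repaired. For measuring slight repair, I'd end the primer one nucleotide past the lesion, which can bring that down to about 2%.

But your students only have to tell roughly 6% from at least 80%. That is nearly four cycles, far beyond ordinary scatter between wells, and leakage cannot reverse the order. Use the stock pair, and have them call the sample with the smaller test-minus-reference Ct the repaired one.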